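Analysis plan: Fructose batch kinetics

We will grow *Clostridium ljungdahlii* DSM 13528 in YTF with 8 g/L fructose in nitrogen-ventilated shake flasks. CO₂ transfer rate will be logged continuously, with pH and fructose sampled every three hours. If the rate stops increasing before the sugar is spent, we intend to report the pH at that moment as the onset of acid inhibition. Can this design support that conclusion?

The design needs an iron comparison first. In plain YTF, this strain's rate plateaus because available iron runs short. The pH falls at the same time, so the proposed analysis could give a repeatable threshold that is wrongly attributed to acid.

One actively growing preculture will therefore seed duplicate flasks with and without 20 µM iron(II), supplied as 8 mg/L ammonium iron(II) sulfate hexahydrate. We will add OD to the measurements and compare plateau duration, time to fructose exhaustion and final OD. The brief early dip typical of YTF will not count as a plateau.

That dose eliminates the plateau at 5 g/L fructose, but 8 g/L probably requires more. If supplemented flasks still level off, we will first try about 35 µM, allowing 5 µM for each additional g/L.

Earlier completion or higher OD with supplementation will be taken as pointing to iron shortage, to be confirmed with iron(II) chloride. If the plateau persists regardless of iron, we will test buffering, product inhibition and other nutrients. We will report acid inhibition only if those follow-up tests support it.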